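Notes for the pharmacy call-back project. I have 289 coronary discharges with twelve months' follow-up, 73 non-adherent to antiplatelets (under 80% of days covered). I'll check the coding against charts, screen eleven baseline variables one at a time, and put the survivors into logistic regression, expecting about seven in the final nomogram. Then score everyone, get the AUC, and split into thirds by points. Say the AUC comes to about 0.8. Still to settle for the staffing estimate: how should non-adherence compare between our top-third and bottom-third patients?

Expect roughly 50% non-adherence in the top third and 5 to 10% in the bottom third. Overall prevalence is 25%, and an AUC of 0.8 with reasonably bell-shaped scores puts roughly 48, 19 and 6 of the 73 cases into the three groups of about 96.

Selecting and fitting variables on these same patients flatters the AUC. However, with 73 events and eleven candidates, the optimism is probably only a few hundredths, so future patients might split roughly 47% against 8%. That barely moves the staffing estimate. I'll plan on about 96 top-third patients to call per 289 discharges, half of them non-adherent, covering around 60 to 65% of all cases.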